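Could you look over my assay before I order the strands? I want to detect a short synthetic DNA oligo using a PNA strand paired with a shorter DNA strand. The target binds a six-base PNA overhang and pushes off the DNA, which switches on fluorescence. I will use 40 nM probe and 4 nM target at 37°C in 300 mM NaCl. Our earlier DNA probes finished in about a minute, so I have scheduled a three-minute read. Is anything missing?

Your overhang and the duplex behind it are built on PNA, but your timing comes from all-DNA probes. Those level off near six toehold bases and 10⁶ M⁻¹s⁻¹. Yours should be much slower despite PNA's tight binding, probably because the target must break strong PNA–DNA pairs as it advances.

Extend the overhang to ten bases. The rate keeps climbing over that range, by up to about twofold per base. If the PNA becomes too long, trim the duplex while keeping it stable.

Even then, 10⁵ M⁻¹s⁻¹ is optimistic. With probe concentration R in excess, the time to 90% signal is t90 ≈ 2.3/(kR). Your 40 nM gives about 10 minutes, or 32 minutes at a cautious 3 × 10⁴ M⁻¹s⁻¹. A three-minute read would miss much of the signal.

Read every 20 seconds for at least an hour, and establish the endpoint separately with excess target. These estimates rest on a narrow set of sequences, so fit a pure-target trace to F(t) = F₀ + A[1 − exp(−k_obs·t)] and schedule future runs using k = k_obs/R.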